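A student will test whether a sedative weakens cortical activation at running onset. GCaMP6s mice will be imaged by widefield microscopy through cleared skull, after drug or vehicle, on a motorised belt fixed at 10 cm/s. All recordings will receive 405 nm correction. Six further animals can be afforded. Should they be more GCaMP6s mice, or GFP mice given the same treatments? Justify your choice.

Model answer. The obvious concern, that sedated mice will run more slowly, is met by the fixed belt speed.

The remaining weakness is that two conditions are compared optically on the assumption that their backgrounds match. Other materials in a channel count as target, and a treatment can change them too. Mutant spores almost devoid of dipicolinic acid can look normal in an ultraviolet assay, because other substances absorb there, and repeating the reading never exposes this.

In the cortex the other material is blood. Its absorption changes with running, and a sedative may alter that response. If the drug blunted a vascular brightening, the student would wrongly report weaker neural activation. Extra GCaMP6s mice would only make the error more precise.

The animals should therefore express GFP. Through cleared skull, running onset can cause a fast fluorescence increase and a slow decline without a calcium indicator, the increase possibly reflecting vessel constriction. The 405 nm correction cannot be presumed to remove either. Match expression pattern and preparation, give both drug and vehicle, and apply identical processing. Estimate the GCaMP-minus-GFP difference under each treatment, bootstrapping mice and then onsets, and treat it as approximate because brightness differs between groups. Glass windows would largely remove the fast artifact, but the slow one would still require these controls.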